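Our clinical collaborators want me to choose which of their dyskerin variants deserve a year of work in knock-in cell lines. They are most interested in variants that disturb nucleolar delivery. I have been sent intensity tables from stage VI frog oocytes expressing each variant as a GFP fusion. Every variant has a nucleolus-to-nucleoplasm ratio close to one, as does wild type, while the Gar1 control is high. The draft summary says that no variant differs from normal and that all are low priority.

I cannot rank anything from these tables, because wild type has no enrichment to lose. A harmless variant and one that abolishes targeting would both score about one, so the draft could discard exactly the variants the clinicians want.

The oocytes had finished making their nucleoli before any fusion was translated. Gar1 can join such nucleoli, but dyskerin does not detectably do so, perhaps because long-lived cores already fill its sites. I cannot be sure of that mechanism, but dyskerin does accumulate in embryos, which gives me a usable baseline.

I will ask for wild type to be tested first, at 100–500 pg in one- or two-cell embryos, with Gar1 alongside. We will image the next day, after gastrulation, and choose the lowest clearly visible dose. Once the background-subtracted ratio in unwashed nuclei is convincingly above one, we will run the variants at matched expression and confirm that they are intact and nuclear. Those that reproducibly lose enrichment go on the knock-in shortlist. Until then, I am marking every variant as not yet assessed.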